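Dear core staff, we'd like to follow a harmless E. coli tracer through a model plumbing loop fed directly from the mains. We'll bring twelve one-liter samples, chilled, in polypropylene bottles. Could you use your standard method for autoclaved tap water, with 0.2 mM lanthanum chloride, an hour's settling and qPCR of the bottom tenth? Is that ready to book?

Thanks for the details. You would be moving a precipitation method from processed water to unprocessed water. Such methods borrow some of their ingredients from the sample, so they can stop working when its history changes.

With mains water that hasn't been autoclaved, lanthanum may not enrich the cells at all, probably because there is too little alkalinity. Tracer that we poured away would look like tracer retained in your pipes.

Please book a modified run. We'll dissolve sodium bicarbonate to 20 mM, or 1.68 g per liter, and only then add lanthanum. This raises capture substantially, which setting the pH between 7 and 9 does not. Because the benefit varies by species, send your strain and some fresh loop water first. We'll measure both flocs and supernatant, and proceed if the retained tenth holds over 60% of the tracer.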